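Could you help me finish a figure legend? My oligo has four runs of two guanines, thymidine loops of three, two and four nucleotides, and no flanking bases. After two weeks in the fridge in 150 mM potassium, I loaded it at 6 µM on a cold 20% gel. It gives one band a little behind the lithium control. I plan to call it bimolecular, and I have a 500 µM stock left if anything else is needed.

Hold that label. Your loops may form an anticlockwise chair, a monomer that trails unfolded DNA just as multimers do. Examples are few, so test yours. Check for melting hysteresis near 6 µM (295 nm, 0.2°C per minute), which would suggest multimers. Examine the stock by NMR: several imino peaks above 12.0 ppm, lost immediately in D2O, support a two-tetrad monomer. Dilute DNA and potassium tenfold, separately, and watch for monomer peaks gaining relative intensity. Even if multimers appear at 500 µM, your 6 µM band could be monomeric.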